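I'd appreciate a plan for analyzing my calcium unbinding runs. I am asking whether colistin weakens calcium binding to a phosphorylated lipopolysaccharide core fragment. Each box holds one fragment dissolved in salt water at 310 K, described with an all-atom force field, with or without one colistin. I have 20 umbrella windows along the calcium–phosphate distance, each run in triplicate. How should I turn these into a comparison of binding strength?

You can compare the profiles in the ordinary way. Extra care is needed when calcium is drawn out of a Martini 2 lipopolysaccharide membrane, because the packed headgroups and their water can freeze, and colistin shifts the onset. Your single, dissolved, all-atom fragment has no packed headgroup layer to undergo that change.

Start by trimming the initial relaxation from every trajectory. Check that neighboring distance histograms overlap, particularly around the barrier where calcium loses direct contact with phosphate, and add windows wherever coverage is poor. Calcium can exchange its ligands slowly, so make sure that successive time blocks and your three repeats agree.

Next, reconstruct each profile with WHAM. If your software has not removed the radial volume contribution, add 2RT ln r, then set the distant plateau to zero to obtain W(r). Integrate 4πr² exp(−W/RT) over the same bound region in both systems to get association constants K.

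Finally, report ΔΔG = −RT ln(K_with/K_without), with uncertainty from the repeats. A clearly positive value means that colistin weakens binding.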